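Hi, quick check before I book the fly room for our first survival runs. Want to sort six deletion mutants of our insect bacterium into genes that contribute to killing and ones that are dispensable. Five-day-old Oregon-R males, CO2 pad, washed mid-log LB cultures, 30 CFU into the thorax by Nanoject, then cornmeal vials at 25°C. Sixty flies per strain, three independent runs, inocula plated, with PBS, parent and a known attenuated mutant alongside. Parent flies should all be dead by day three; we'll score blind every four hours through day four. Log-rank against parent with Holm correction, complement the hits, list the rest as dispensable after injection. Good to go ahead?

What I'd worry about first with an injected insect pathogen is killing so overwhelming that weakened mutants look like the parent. Does anything here rule that out? The inoculum is small, yet it leaves no survivors, so we don't know how much killing capacity is spare. A mutant could lose some and still overwhelm the fly about as quickly. Replication and close scoring help little if the curves barely separate, and detecting a strongly attenuated control says little about subtler defects. That puts the dispensable list at risk. Modest losses should be easier to see where the host occasionally wins.

Before the main runs, lower the parent dose in roughly threefold steps until a few flies in sixty survive. Start at 10 CFU, which still delivers cells to virtually every fly. Then test all strains at the titrated dose alongside 30 CFU, plating inocula as planned, and list a gene as dispensable only if its mutant matches the parent at both.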